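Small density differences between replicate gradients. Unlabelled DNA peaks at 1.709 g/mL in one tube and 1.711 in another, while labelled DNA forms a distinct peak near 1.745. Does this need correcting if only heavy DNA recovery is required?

No, it doesn't need correcting. A difference of 0.002 g/mL is ordinary variation between tubes, and is smaller than the density step between fractions in most gradients. Your labelled peak sits about 0.035 g/mL above the unlabelled DNA, which is close to the shift expected for full 13C labelling, so the separation is excellent.

Just choose fractions by each tube's measured density, since the same fraction number can fall at slightly different densities in different tubes. I'd pool the fractions covering the heavy peak, probably about 1.735 to 1.755 g/mL, and keep the shoulder fractions separately in case you need more material. A narrower pool gives cleaner DNA, while a wider one gives more yield and includes more partly labelled organisms.

If you're going to sequence it, collect the same density window from the unlabelled control. A little unlabelled DNA turns up throughout any gradient, and GC-rich genomes band towards the heavy side, so that control tells you what is background. Aligning the gradients would only matter if you later wanted to estimate enrichment from small density shifts, as in quantitative SIP.

For recovery from CsCl, add about 20 µg of glycogen or linear polyacrylamide and two volumes of 30% PEG 6000 in 1.6 M NaCl. Leave it for two hours at room temperature, spin at about 13,000 g for 30 minutes, wash with 70% ethanol and resuspend in around 30 µL of TE. Mark the outer side of each tube before spinning, because the pellet is easy to lose.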